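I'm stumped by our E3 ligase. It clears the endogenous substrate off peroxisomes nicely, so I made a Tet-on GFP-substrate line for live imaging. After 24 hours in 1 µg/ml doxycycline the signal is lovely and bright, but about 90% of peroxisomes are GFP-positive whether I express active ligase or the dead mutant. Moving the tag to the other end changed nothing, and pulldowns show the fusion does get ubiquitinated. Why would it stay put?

You're most likely making substrate faster than the ligase can remove it. A day in 1 µg/ml doxycycline usually gives maximal expression, which can saturate the ligase or downstream extraction even though some fusion gets ubiquitinated. Scoring percent positive compounds this, since a peroxisome could lose most of its GFP and still count.

Titrate doxycycline from 1 to 100 ng/ml in tetracycline-free serum, and blot with your substrate antibody to find near-endogenous expression. Then induce for four to six hours, wash out, and follow GFP intensity per peroxisome against a separate peroxisomal marker, scoring only ligase-expressing cells. The right level will probably look disappointingly dim.

For a quick check, bin cells in your existing images by brightness and look for a difference between active and dead ligase in the dimmest ones. Better still, blot for endogenous substrate after full induction. If that has stopped being cleared too, you've saturated the pathway.

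If the endogenous protein disappears while even low levels of fusion persist, suspect GFP itself, whose stable fold can hinder extraction or degradation at either end. Repeat the pulldown under denaturing conditions with both ligases to confirm that the ubiquitin is on the fusion and depends on activity. I'd then switch to a small tag such as HA in a fixed time course, or try a split fluorescent protein knock-in for live imaging.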